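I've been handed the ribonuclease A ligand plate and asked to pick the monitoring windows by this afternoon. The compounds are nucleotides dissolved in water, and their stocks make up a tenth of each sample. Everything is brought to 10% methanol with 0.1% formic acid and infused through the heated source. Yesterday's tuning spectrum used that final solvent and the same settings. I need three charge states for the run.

I'll use the three strongest adjacent states from yesterday's spectrum. A tenth of the volume coming from compound stocks would matter if they were in DMSO, since about 5–15% can pull even an acid-unfolded protein to lower charge. Labs disagree on that effect, so I would then measure a control at the actual DMSO concentration. These stocks are aqueous, though, and the final solvent matches the tune, so I have no shift to allow for. I'll check the first full scan as I normally do and run the plate.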